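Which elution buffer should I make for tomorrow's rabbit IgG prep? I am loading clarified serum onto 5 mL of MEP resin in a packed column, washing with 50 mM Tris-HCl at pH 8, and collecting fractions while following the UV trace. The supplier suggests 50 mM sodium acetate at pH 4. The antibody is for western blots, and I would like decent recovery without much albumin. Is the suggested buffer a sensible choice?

Yes, use 50 mM acetate at pH 4. Weak acetate can fall short when MEP particles are eluted batchwise as a concentrated suspension, around 20 mg/mL or above, although reports differ. You have a packed column, where fresh buffer continually brings the pH down and carries released antibody away. Stronger acetate would risk extra albumin for little benefit.

Elute until the UV peak returns to baseline, neutralize the fractions promptly, and pool those containing IgG. As with any first run, confirm recovery by comparing the pooled IgG with what you loaded.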